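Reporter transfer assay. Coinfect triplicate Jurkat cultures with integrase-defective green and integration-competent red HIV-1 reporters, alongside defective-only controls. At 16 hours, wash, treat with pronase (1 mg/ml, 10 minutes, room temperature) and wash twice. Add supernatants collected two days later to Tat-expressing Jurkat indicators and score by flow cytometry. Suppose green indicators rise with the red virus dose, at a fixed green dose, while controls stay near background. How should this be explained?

The integration-competent virus is complementing the defective one. In coinfected cells, unintegrated green DNA is transcribed, and its genomic RNA is packaged into particles that can infect the indicators.

An integrase-defective virus can still enter a cell, reverse transcribe and deliver its DNA to the nucleus. Alone, that DNA is weakly expressed and yields very little infectious progeny. A red provirus in the same cell supplies Tat to raise transcription, Rev to export full-length RNA, and virion proteins that include functional integrase. Raising the red dose increases the proportion of green-infected cells that also contain this helper, so more green genomes are passed on.

Green virus surviving from the inoculum could in principle give the same colour, particularly since Tat in the indicators supports expression from unintegrated DNA. However, the defective-only controls received the same green dose, washes and protease treatment, and they stay near background. They measure that carryover directly and show it to be negligible. Leftover virus also offers no good explanation for the trend, because the green input was fixed while the green signal rose. For carryover to be responsible, red virus would have to preserve or reveal a substantial pool of green particles that is invisible in the controls. That is implausible after pronase has digested exposed envelope proteins, the cells have been washed repeatedly, and any survivors have spent two more days losing infectivity at 37 °C. The indicators also already supply the Tat needed to reveal them.

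The green indicators therefore represent newly produced virus. Genomes that fail to integrate can still contribute to the next round of infection when they share a cell with a productive provirus.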